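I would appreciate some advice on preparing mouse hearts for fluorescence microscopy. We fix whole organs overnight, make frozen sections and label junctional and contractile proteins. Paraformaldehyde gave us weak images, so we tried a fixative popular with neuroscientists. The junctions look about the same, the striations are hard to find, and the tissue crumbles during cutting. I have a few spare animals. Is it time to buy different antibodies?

Keep the antibodies and read the fixative label. Brittle tissue with missing striations fits 9% glyoxal/8% acetic acid, which suits brain but can shrink cardiac fiber area by roughly a third. Diluting it is unlikely to be enough, because even under 1% acid can erase glyoxal's advantage at the discs.

1. Make 3% glyoxal in PBS with neither acid nor ethanol. Stock volume equals final volume × 3 ÷ stock percentage. Note the pH.
2. Perfuse with PBS, then fixative, and leave the heart immersed overnight at 4°C.
3. Wash, cryoprotect overnight in 15% and again in 30% sucrose, then freeze and cut.
4. Permeabilize for one hour with 0.5% Triton X-100 and 0.2% Tween-20 in PBS, block and stain.
5. Compare peak-to-valley intensity with tissue given 15-minute and overnight paraformaldehyde, and inspect eosin sections for gaps.

The evidence is narrow and does not separate low pH from acetate itself. If you want either additive back, test it alone against the plain solution.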